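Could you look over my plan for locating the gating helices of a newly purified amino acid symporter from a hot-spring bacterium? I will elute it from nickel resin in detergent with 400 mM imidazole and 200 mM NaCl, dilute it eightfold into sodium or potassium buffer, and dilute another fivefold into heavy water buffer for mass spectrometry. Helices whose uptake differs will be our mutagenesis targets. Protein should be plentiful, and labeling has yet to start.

Dialyze a portion into each ion buffer before you label. At this stage it costs little, whereas your dilutions would leave 50 mM imidazole at equilibration and 10 mM at labeling, along with some sodium in the potassium arm.

A shared contaminant need not subtract out. Detergent-solubilized human serotonin transporter takes up more deuterium in several regions when its potassium samples contain imidazole, while its sodium samples are scarcely affected. Your symporter may or may not behave that way, but such a bias could send you after the wrong helices.

I would change my mind about dilution if diluted and dialyzed protein matched within replicate error in both ions. Agreement in sodium alone would not persuade me. To find out, prepare three samples per ion from one batch: diluted eluate, dialyzed protein, and dialyzed protein with pH-matched imidazole restored to your carryover levels. Label triplicates at two or three times. The restored sample tells you whether imidazole explains any gap.

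Unless that check clears both ions, choose your mutations from the differences seen after dialysis.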